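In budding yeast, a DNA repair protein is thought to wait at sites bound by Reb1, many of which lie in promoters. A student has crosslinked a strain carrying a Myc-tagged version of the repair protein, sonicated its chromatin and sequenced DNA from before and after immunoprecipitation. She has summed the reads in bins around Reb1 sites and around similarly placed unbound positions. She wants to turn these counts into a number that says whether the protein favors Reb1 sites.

Input counts follow I = a × b, where a reflects depth and b is local chromatin recovery. ChIP counts follow C = k × b × e, where k reflects depth and e is pull-down efficiency. Recovery alone can double or triple C, even with mappability corrected and IgG and controls flat.

Dividing C by I removes b. Comparing test (t) with control (c) sites removes depth, so R = (Ct/It)/(Cc/Ic) = et/ec. Fisher's exact test on these counts assesses whether R differs from one.

However, e includes nonspecific capture, notably at active promoters and highly transcribed genes. If R exceeds one, exclude an input dip, then require the enrichment to disappear in anti-Myc ChIP of untagged yeast.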